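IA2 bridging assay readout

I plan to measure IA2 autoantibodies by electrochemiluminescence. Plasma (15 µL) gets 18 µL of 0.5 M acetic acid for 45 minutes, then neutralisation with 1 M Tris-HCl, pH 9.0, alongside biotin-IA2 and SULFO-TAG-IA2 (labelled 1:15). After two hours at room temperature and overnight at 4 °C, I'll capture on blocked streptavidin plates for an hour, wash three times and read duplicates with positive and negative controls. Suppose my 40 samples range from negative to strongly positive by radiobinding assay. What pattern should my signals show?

A bridging assay produces light when one antibody binds biotin-IA2 with one arm and SULFO-TAG-IA2 with the other, tethering the label to the streptavidin electrode. Acid treatment loosens existing complexes, and neutralising in the presence of both antigens lets the antibodies rebind. Signal therefore rises with the amount and affinity of IA2 antibody, the same properties that drive a radiobinding assay.

Could the acid or labelling rearrange the samples' ranking? They would have to damage some donors' antibodies, or their target epitopes, much more than others. IgG generally tolerates this brief exposure to acetic acid, and any modest loss shared across samples changes only the scale. A 1:15 labelling ratio is ordinary, and the tags that attach are scattered over different lysines, so any given epitope should remain available on many molecules. Such effects should be small beside a range running from negative to strongly positive.

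Your signals should therefore track the radiobinding results. Negative samples should cluster near the negative control, weak positives should sit modestly above it, and strong positives should give much higher counts, with close duplicates. Expect a strong rank correlation across the 40 samples, although the units differ, the relationship need not be linear, and a few borderline samples may fall on different sides of the cutoffs. Express each result as an index relative to your positive and negative controls, and plot that against its radiobinding value.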